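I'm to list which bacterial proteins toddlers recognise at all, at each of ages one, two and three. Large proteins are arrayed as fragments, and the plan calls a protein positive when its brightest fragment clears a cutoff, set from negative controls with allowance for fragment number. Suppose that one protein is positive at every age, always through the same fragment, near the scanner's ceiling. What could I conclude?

Proteins with more fragments get more chances of a false positive, but the cutoff already allows for that.

What catches my eye is one unchanging value standing in for several. A maximum held at its limit conceals whatever happens underneath, and the other fragments could well be gaining antibody with age. If I were comparing response sizes, I could mistake that for no development.

But that error requires a question about how much binding changes, and mine is yes or no. One fragment above the cutoff makes the protein positive, and no rise in the others could alter the call. I'll keep the maximum and list the protein as recognised at all three ages.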